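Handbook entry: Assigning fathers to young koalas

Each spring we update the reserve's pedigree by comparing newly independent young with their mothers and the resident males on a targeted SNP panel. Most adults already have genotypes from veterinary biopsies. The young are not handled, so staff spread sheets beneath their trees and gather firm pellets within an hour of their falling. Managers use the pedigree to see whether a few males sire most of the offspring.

Paternity depends on loci called in both offspring and candidate, so wash the cells off each pellet before freezing anything. Freezing pellets and shaving them later can leave over half the panel uncalled, whereas washes can approach tissue call rates.

1. Prefill roomy tubes with the kit's starting lysis buffer, 800 µL of CD1 for PowerFecal Pro, so the wash can enter extraction directly.
2. Add one pellet promptly, cap and shake without breaking it. Koala cells coat the outside, and soaking alone helps little. Pilot the duration and force, then keep both constant.
3. Remove the pellet, which probably takes most inhibitors with it.
4. Chill the liquid, freeze it promptly at −20°C and transport it frozen. Extract within a month, because longer storage is untested.
5. Divide uncalled loci by panel loci for each animal, and resample failures before assigning fathers. Total DNA misleads because it includes microbes and leaves.
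6. Compare duplicate pellets, because wrong calls can exclude a true father.

Supporting evidence is narrow, so first check washes from a few biopsied adults against their known genotypes.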